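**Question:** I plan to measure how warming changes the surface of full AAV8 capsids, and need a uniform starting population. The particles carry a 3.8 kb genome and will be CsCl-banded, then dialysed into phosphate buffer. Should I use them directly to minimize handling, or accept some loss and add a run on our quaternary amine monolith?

**Best answer:** Your case for uniformity would rest on a single physical property. Sorting that way lumps together whatever happens to match, however it differs otherwise. Antibody fragments from bovine plasma, for example, can give a clean-looking size-exclusion peak that also holds similarly sized light chains.

Your CsCl band similarly holds capsids whose VP1-unique region is already outside. You would credit their surface to normal unheated particles, and so understate the change on warming.

Add the column, and run it at pH 9.0 with 10 mM MgCl₂ in both buffers and a gradient to roughly 250 mM NaCl. The exposed capsids then elute as their own late peak. Leave magnesium out and they mostly rejoin the main peak, and 2 mM hasn't been verified for AAV8. Take only the main full peak and neutralize it promptly. Before starting, probe intact particles with an antibody to that region. They should react weakly beside a portion heated at 60°C for 15 minutes.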